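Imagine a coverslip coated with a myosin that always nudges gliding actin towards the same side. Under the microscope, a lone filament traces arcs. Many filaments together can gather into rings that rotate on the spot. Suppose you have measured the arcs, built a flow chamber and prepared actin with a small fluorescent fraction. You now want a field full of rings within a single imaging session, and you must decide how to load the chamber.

Since collisions build rings, your instinct will be to load generously. But remember what happens when you fill the chamber. The flow lines the filaments up, and they set off in streams. To make a ring, they have to bend away from those streams, and having many close neighbours appears to prevent that. You can lose most of your rings while there is still room on the glass.

So aim for about fifteen filaments per square micrometre, where group motion is just emerging. Bind them without ATP, wash, and get the density by dividing fluorescent filaments per unit area by the fluorescent fraction. Now add ATP. With a fast myosin, expect settled rings in about ten minutes. Load several times as much and you may wait half an hour or more for a scattered few.

Treat fifteen as a starting point, since few densities and motors have been explored. Let your own movie guide the adjustment. Enduring streams call for less actin and a thorough wash, while filaments circling separately call for more.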